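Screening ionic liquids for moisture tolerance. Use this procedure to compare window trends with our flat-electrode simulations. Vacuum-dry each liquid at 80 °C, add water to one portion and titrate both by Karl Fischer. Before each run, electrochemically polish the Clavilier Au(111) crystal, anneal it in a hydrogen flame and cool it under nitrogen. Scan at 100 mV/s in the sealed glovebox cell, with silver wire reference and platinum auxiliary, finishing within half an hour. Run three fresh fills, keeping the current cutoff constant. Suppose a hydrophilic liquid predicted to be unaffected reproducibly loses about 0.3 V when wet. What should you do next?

A silver wire can shift by hundreds of millivolts when water is added, so I would first consider the reference. However, a steady offset moves both limits together and cancels from the window width. Losing 0.3 V would require comparable drift within a scan lasting a minute or two, repeated across three fills, which is unlikely.

Water also lowers viscosity, so currents can reach a fixed cutoff earlier. On a steep decomposition wave, a modest current increase should cost roughly tens of millivolts, well short of your loss. Surface contamination or roughness is similarly unconvincing, since you renew a flat single crystal before each run and compare portions of the same liquid with measured water contents.

I would accept the narrowing as real for this liquid on Au(111) at that water content, and record it as a disagreement with the prediction. Next, add ferrocene to separate dry and wet fills to establish whether the anodic or cathodic limit moved. Then revisit the simulation at that polarity and the measured water loading. Examine both the predicted interfacial water and any chemistry the model omits, such as water reduction, gold oxidation or anion hydrolysis. Meanwhile, don't classify this liquid as moisture tolerant.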